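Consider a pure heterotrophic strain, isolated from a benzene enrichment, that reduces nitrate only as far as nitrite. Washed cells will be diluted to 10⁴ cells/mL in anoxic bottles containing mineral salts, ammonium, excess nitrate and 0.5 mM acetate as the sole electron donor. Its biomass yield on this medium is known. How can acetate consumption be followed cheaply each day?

Nitrite is the convenient choice, but it records respiration in general, and such totals overstate one component whenever others contribute. Weighing a seaweed precipitate as the polymer alginate fails in this way, because other solids come down with it. In diluted benzene enrichments, substantial nitrite can appear before any benzene is used, probably because other organisms oxidise the vitamins.

For that to happen, there must be a second source of electrons. These bottles supply only acetate, and so small an inoculum carries negligible reserves.

The ordinary conversion therefore applies. Acetate yields eight electrons and forming nitrite takes two, giving four nitrite per acetate respired. Measure nitrite colorimetrically each day, divide the increase by four, and divide again by the fraction of acetate respired, obtained from the known biomass yield.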